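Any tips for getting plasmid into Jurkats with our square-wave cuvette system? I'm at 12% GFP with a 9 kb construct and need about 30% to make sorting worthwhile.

I'd start with more, cleaner DNA and a voltage sweep. Reaching 30% is plausible, though 9 kb is harder.

1. Use log-phase cells, 5 to 10 million in 400 µL of room-temperature Opti-MEM per 4 mm cuvette.
2. Compare 20 and 40 µg of endotoxin-free plasmid, kept below a tenth of the volume.
3. Try single 10 ms pulses at 250, 280 and 310 V.
4. Rest the cells for 15 minutes, transfer to warm, antibiotic-free medium, and check GFP and viability at 24 and 48 hours.

Run a small GFP plasmid alongside. If only that works well, size or promoter is limiting, so try EF1α or borrow a Nucleofector. Sorting may already be worthwhile, since ten million live cells at 12% contain 1.2 million positives.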